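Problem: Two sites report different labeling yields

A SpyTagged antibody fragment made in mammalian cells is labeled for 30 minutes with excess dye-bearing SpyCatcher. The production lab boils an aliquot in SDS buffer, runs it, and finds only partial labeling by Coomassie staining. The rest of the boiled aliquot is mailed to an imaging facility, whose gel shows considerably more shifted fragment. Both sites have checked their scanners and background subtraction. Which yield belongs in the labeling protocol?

The mailed tube spent days holding unlabeled fragment together with spare SpyCatcher. That pair may resume coupling even after boiling in SDS, possibly because SpyCatcher partly refolds. Use the production lab's yield, provided its gel was run immediately. The facility's figure is an upper bound, and reheating will not lower it.

To confirm, have each site perform its own reaction with a gel waiting. At 30 minutes, add SDS buffer, heat to 95 °C for five minutes, and load directly. Calculate 1 − U/U0 from the unshifted fragment (U) and an equally loaded unreacted control (U0).

This effect is not well characterized, so test it before mailing more samples. Compare fresh aliquots of a partial reaction with aliquots given the full transit time and temperatures. Also run a mixture of separately boiled partners before and after that treatment. Ship only if the aliquots match within replicate variation and the mixture stays essentially free of conjugate. Excess SpyTag peptide before boiling and storage at −80 °C might help, but need the same test.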